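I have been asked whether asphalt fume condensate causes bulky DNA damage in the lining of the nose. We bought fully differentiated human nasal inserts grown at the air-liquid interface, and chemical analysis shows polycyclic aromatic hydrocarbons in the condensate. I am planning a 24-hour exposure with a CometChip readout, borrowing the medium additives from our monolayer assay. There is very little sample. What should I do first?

Save the condensate until you have settled the repair inhibitor dose. Standard 1 mM hydroxyurea with 10 µM cytarabine damages differentiated bronchial controls and could obscure your signal, while omitting both can leave adducts invisible.

Try basal hydroxyurea at 0, 0.125, 0.25, 0.5 and 1 mM for 24 hours, maintaining a 100:1 molar ratio to cytarabine. At each level, compare vehicle with 0.57 µg/cm² apical benzo[a]pyrene. Look for clear separation, healthy tissue and control tails near 20%. Your leading candidate is 0.25 mM with 2.5 µM, although it comes from one laboratory's bronchial work and needs this nasal check.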